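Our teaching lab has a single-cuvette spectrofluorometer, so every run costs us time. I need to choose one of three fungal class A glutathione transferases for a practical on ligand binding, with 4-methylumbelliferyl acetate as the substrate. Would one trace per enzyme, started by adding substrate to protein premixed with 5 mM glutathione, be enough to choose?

Record two traces per enzyme, one with glutathione and one without, and judge each against an enzyme-free cuvette of matching composition. These proteins can cleave the ester without glutathione. Adding it makes some faster and others undetectable, so a single trace could reject your best candidate.

Use about 2 µM protein and 200 µM substrate, allowing up to an hour because unaided turnover is slow. A slope clearly above either matching blank means activity. For the practical, choose a reliable glutathione-free rate that a mock purification lacks, and have students measure its inhibition by ligand.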